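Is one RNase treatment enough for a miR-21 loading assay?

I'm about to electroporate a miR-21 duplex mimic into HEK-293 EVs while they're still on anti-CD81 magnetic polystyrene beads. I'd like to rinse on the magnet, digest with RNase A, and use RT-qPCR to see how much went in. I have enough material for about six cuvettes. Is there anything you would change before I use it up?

Keep the digestion, but add a poly(A) block before the mimic. The coated beads grab mimic nonspecifically, and part of it outlasts both rinsing and RNase. Your PCR reads that as cargo even in unpulsed samples, so the fold increase looks disappointing. A heavier digestion barely improves matters.

Give the EV-beads 5 minutes at room temperature in electroporation buffer plus 25 µg/mL poly(A). Add mimic to 10 ng/µL, pulse at 1 kV/cm, and transfer to 5 mM EDTA on ice for 45 minutes. Collect on the magnet, rinse once with 200 µg/mL RNase A in TE, and rotate in a fresh portion for 20 minutes at room temperature.

The block takes away only some of the background. For the cleanest contrast, follow it with three days at −20 °C in the RNase solution, which cuts unpulsed signal more than pulsed. Expect U6 to fall by about half.

Split your material into three pulsed and three unpulsed samples, block and process all six alike, and report the ratio of their U6-normalized miR-21 signals.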